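To learn which substrate a sugar-chain-swapping enzyme prefers, biochemists compare its rates on solid cellulose and on dissolved chains. Cellulose can lose unfairly, probably because its fibres immobilize the enzyme. It takes percent-level albumin to relieve the effect.

To compare receptors, others anchor them on agarose beads and add the growth factor FGF1. For unexplained reasons, it can bind the beads too, inflating the result. Give a protein enough surface, and incidental contacts can compete with the intended one.

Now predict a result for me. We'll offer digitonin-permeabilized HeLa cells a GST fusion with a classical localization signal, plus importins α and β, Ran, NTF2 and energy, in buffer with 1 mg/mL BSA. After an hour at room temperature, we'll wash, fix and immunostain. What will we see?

You may expect bright nuclei on black. But the leftover cytoplasm is our cellulose and our agarose, and so little albumin may not cover it. Be ready for a haze of stuck cargo that makes import look weaker than it is.

To reduce it, add 0.01% Triton X-100 to the mix. Won't that open the nuclei? At 0.25% it does, but at 0.01% they can still exclude antibodies and gather cargo, with slightly less haze than 1% BSA leaves. The evidence is slim, so test your cells at both doses for the full hour, then apply anti-PARP without more detergent. Only the higher dose should give nuclear staining.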